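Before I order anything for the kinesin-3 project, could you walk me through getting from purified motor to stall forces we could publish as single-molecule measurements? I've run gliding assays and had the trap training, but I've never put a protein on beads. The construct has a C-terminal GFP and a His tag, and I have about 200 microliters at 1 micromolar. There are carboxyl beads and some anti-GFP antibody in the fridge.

I'd couple your anti-GFP to the carboxyl beads, capture the motor by its tail, and dilute until few beads move. You have plenty of protein, so freeze it in 2 to 5 microliter aliquots. First check that the construct is an active dimer, ideally by single-molecule TIRF. Full-length kinesin-3 is often autoinhibited, and truncations can dissociate on dilution unless stabilized by a leucine zipper, even if they glide well.

Beads of 0.5 to 1 micron work, and the antibody must be free of BSA, Tris and azide. Beyond gliding reagents, you mainly need EDC and sulfo-NHS. Activate 1 mg of beads with 5 mg/mL of each in MES, pH 6, for 15 minutes. Wash, add about 50 micrograms of antibody in PBS for two hours, then quench with glycine and block with casein. If that antibody performs poorly, use streptavidin beads with biotinylated anti-His or GFP nanobody.

Incubate a fixed amount of beads with roughly 1 pM to 10 nM motor for 15 minutes on ice, diluting in casein buffer to prevent losses. Assay on immobilized microtubules in BRB80 with 2 mM MgATP, 10 micromolar taxol, 1 mg/mL casein and oxygen scavenger. Start near 0.04 pN/nm, calibrated at working height, and test each bead for a minute. Include beads without motor.

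For publication, score 30 to 50 beads per dilution, show that the moving fraction follows single-molecule Poisson statistics, and collect data where at most 30% move. Aim for a few hundred events from at least 20 beads across three preparations, and confirm that forces don't change on further dilution.

Define a stall beforehand, for example a plateau lasting 100 ms. Kinesin-3 motors such as KIF1A often detach around 3 pN before truly stalling and then quickly reattach, so expect sawtooth traces and report detachment forces separately. If you can borrow some GFP kinesin-1, run it first, since its clear 5 to 7 pN stalls check the whole procedure.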